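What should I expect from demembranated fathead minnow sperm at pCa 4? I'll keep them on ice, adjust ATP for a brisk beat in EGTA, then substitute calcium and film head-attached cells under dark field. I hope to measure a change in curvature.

Your second condition will inherit a setting tuned for the first. Whenever their preferred ranges differ, that makes the newcomer look less capable than it is. Sensors built from short DNA strands offer an example, since a temperature at which one responds can leave another mute although it still binds.

With ATP as your temperature, I suspect you may see few moving cells in calcium, and blame calcium alone. I can't be sure, because many species tolerate plenty of ATP.

In zebrafish, though, adding ATP gives a quicker beat in fewer sperm, and 150–200 µM can halt them at pCa 4, for reasons still unclear. Test your minnows at 50, 100, 150 and 200 µM in both solutions, with 50 µM ADP to even out frequencies. Let the fraction beating steadily in calcium decide the level for both.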